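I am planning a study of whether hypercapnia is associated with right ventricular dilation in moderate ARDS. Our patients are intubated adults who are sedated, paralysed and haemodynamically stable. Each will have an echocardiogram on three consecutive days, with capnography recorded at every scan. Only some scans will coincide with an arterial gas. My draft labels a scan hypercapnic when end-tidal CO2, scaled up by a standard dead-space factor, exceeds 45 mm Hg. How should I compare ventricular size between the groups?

The gap between end-tidal and arterial CO2 does not behave as fixed dilution. It averages roughly 10 mm Hg in ARDS and varies widely, yet a long inspiratory hold with a long expiration removes essentially all of it on average. Gas probably mixes and approaches venous PCO2 while collapsed units reopen, and slow units then have time to empty. A standard factor leaves the variation between patients in place, which would put scans in the wrong group and distort your comparison.

Collect the CO2 value this way instead.

1. After imaging, confirm stability, absence of breathing efforts and tolerance of a pause. Write down the ordinary end-tidal value.
2. Without altering inspired oxygen, select 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, so that expiration takes 4 seconds.
3. Apply a 10-second end-inspiratory hold.
4. Take the PCO2 at the end of the first breath out. Reject it if there is no plateau or the flow trace shows effort, which can lower the value.
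5. Return to the prescribed ventilation. Do not average back-to-back holds, as one may influence the next.

Apply no dead-space factor to this number. It already sits about 1–2 mm Hg above arterial, with a standard deviation around 3. Treat readings above 48 as probable hypercapnia, but expect that rule to miss about a quarter of true cases. For that reason, make your main analysis a regression of ventricular size on continuous CO2, with a random intercept for patient and adjustment for airway pressures and oxygenation.

The supporting evidence is thin and, for ARDS, confined to COVID-19. Time your available gases just before the hold, and calculate the mean difference ±1.96 standard deviations for ordinary and post-hold values, accounting for repeats within patients. Use blood for anyone with severe ARDS, hypocapnia, instability or brain injury.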